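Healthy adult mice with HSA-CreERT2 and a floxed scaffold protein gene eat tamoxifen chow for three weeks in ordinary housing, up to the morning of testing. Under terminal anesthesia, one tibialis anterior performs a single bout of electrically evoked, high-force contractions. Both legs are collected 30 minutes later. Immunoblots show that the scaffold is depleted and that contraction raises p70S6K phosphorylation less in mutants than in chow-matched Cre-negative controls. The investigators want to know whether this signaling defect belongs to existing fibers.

Question 1. Under what conditions can dosing during loading blur which cells lost a gene?

This happens when tamoxifen remains available over the days in which activated satellite cells differentiate. Their progeny begin expressing HSA and may recombine before fusing. Such experiments call for induction well before loading, followed by measurement of the expression that fusion restores. The evidence is modest and reports conflict, so anyone loading muscle for days should test sorted differentiating cells for recombination around days 3–7.

Question 2. Are those conditions met here?

They are not. The muscles were undisturbed until the bout and were removed half an hour after it, far too soon for satellite cells to produce differentiating progeny. Deletion took place while they were quiescent.

Question 3. How should the blots be analyzed and interpreted?

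Divide phosphorylated by total p70S6K, calculate each animal's difference between stimulated and resting legs, and compare those differences across genotypes. A reliably smaller response supports a role for the scaffold in existing fibers. The feeding schedule can stay as it is.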